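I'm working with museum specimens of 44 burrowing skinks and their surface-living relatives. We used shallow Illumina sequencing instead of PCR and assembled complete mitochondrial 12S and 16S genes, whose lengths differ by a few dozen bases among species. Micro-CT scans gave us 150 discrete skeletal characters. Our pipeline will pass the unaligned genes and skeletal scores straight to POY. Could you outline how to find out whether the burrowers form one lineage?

Length differences like yours arise as rRNA loops and stem ends gain and lose nucleotides around a conserved folded core. Whatever instrument reads them, several alignments will be plausible. POY picks among these while choosing the tree, so convergent burrowing skeletons could pull the bases into apparent agreement, even with uniform costs.

Your priority is to settle homology wherever folding permits. Use vertebrate mitochondrial structure templates, aligning close relatives first and then the whole set. Examine unclear parts in RNAalifold or Mfold, and verify stems through changes that maintain pairing. Import everything dependable across all 44 skinks as prealigned, with its gaps as a fifth state and costs equal.

Make each remaining region a separate unaligned fragment, keeping a variable stem tip with its end loop. Alternative folds, and insertions on different helices, must not share a fragment. Record a helix's presence or absence once, and drop the nucleotides of any new helix without an equivalent elsewhere. Now search everything jointly, with the CT characters at weight one.

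To explore other sequence costs, change them just for the unaligned fragments. Set the skeletal weight to (molecular tree length under the new costs) / (molecular tree length under equal costs). Keep the scheme with the smallest value of (combined length − sum of separate partition lengths) / combined length.

Give Bremer values for the branches. Resampling here draws entire fragments, unlike a conventional site bootstrap, and neither measure covers doubt about the alignment.

Finally, build trees from the locked sites, the full sequences and the skeletons individually. Try an unconstrained combined run too, and a second skeletal matrix if possible. Worry if well-supported gene clades disappear while implied alignments follow the skeletons. The unconstrained score will probably be lower simply because bases move freely.

Evidence for this approach is slim and shows only steadier results. Skeletons can still sway the free fragments, and any misread fold stays locked in.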